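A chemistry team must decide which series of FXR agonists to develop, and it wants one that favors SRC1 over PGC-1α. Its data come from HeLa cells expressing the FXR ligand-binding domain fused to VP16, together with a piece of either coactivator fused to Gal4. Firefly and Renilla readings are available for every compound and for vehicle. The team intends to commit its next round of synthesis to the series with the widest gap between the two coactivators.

Start from what produces the light. Gal4 holds the coactivator on the promoter, and transcription rises when VP16–FXR binds that coactivator. Since FXR never has to bind DNA, its usual partner, RXR, looks dispensable.

However, ligand binding, dimerization and coactivator binding influence one another. If overexpressed FXR outnumbers the cell's RXR, much of it may recruit poorly despite holding ligand. That mechanism is unproven, but the practical risk is real. Without added RXR, HeLa cells can show no PGC-1α response even to a potent agonist, while SRC1 responds only to the strongest ligands. A compound that recruits both can therefore look selective for SRC1.

The procedure follows from this.

1. Because the partner may be limiting, supply it. Per well of a 96-well plate, combine about 5 ng RXRα plasmid, 5 ng VP16–FXR, 5 ng Gal4–coactivator and 50 ng UAS–firefly reporter. Include 1 ng Renilla plasmid unless the Gal4 vector encodes it.
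2. Because a fusion would report RXR's own interactions, use RXR carrying neither Gal4 nor VP16.
3. Because the dose is borrowed from transactivation assays, titrate from zero, equalizing DNA with empty vector. Test both coactivators with vehicle, a strong agonist and a weak one.
4. Add compounds 24 hours after transfection and read 24 hours later.
5. Because RXR could shift the baseline, inspect the vehicle wells and calculate within each mix: fold change = (firefly/Renilla with ligand) ÷ (firefly/Renilla with vehicle).
6. Because compounds must be comparable, test them all at the lowest RXR dose giving a clear, reproducible response.
7. To establish dependence on FXR, substitute empty VP16 vector while retaining RXR.

Only then compare the series, remembering that RXR may itself contact the coactivator. Support for this approach is limited to one cell line and two coactivator constructs, so no standard multiplier can repair the old readings.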